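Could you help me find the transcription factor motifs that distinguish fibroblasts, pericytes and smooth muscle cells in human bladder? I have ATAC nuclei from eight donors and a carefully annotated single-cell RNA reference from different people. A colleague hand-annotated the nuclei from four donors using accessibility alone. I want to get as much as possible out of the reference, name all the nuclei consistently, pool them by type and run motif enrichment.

Your motif lists depend most on which nuclei enter each pool. Pericytes misnamed as smooth muscle will blur the very contrast you want.

1. Align RNA and ATAC counts with default, unsupervised GLUE.
2. Afterward, fit a 30-neighbor classifier on the embedded RNA cells and apply it to the nuclei.
3. Check recall for your three types against your colleague's calls.
4. Sum peak counts by donor and type, test differential accessibility, and run enrichment against GC-matched background peaks.

You might hope to get more from the reference by training a label classifier inside the integration. That generally brings no improvement, and GLUE tends to get worse, including on shared types. The extra loss rewards separating RNA cells without checking where nuclei land. It may weaken alignment, although that explanation is untested.

If you want to try it, add λ × RNA cross-entropy to the loss and compare with λ = 0, keeping seeds and the neighbor classifier identical. Tune on two annotated donors and measure mean per-type ATAC recall on the other two. Rebuild the pools only if the gain exceeds variation between runs.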